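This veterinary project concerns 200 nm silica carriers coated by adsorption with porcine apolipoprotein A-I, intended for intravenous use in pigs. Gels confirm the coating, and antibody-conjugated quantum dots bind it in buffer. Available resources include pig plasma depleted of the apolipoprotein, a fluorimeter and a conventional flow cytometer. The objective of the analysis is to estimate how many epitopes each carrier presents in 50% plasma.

An epitope can remain on a particle yet be unreachable while plasma surrounds it. Even depleted 50% plasma may leave only 5–20% of the buffer fluorescence, and buffer counts can overstate access ten- to twentyfold. The primary outcome will therefore be measured in plasma, with buffer as the comparator.

**Acquisition.** Single carriers scatter too weakly for reliable detection. We will raise their concentration until side scatter separates from the blank, so that each event sums many particles. Thresholds will be set on medium containing only probe. Particle concentration, flow and detector settings will then stay fixed. One twentieth of the buffer signal must be distinguishable from background.

**Titration.** Probe will be titrated separately in each medium for one hour at 37 °C with agitation. Samples will be read unwashed to preserve their surroundings.

**Estimation.** Background-subtracted mean fluorescence will be fitted to F = Fmax·cʰ/(Kʰ + cʰ), with probe concentration c, half-saturating concentration K and Hill slope h. We will report the plasma-to-buffer ratio of Fmax. Washed, labelled carriers of known concentration will be read on both instruments, with same-batch dot standards, to convert plateaus into dots per carrier. At about one antibody per dot, this approximates accessible epitopes.

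**Controls.**

1. Carriers will be exposed to plasma, washed and labelled in buffer. Recovery will show that epitopes were retained. Failure to recover will prompt a gel for protein exchange or further adsorption.
2. Carriers will be labelled in buffer, washed and read in plasma. An unchanged signal will exclude quenching and detection artefacts.
3. Residual free apolipoprotein will be assayed, since competition could lower labelling while passing both controls.

**Interpretation.** If all checks pass, we will attribute any drop to hindered binding, with screening by loosely associated proteins as an inference. The expected magnitudes rest on few targets, so our measured ratio takes precedence. Counts will be semi-quantitative averages and will not establish receptor binding or uptake.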